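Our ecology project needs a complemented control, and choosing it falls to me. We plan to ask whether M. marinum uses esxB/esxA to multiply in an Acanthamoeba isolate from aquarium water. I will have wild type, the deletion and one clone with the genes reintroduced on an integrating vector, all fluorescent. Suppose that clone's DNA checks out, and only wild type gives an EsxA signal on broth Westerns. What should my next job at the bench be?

I should keep the clone and try it in our amoebae before making a replacement. In Dictyostelium, this sort of complement can multiply about as well as wild type despite having no visible EsxA in broth. I cannot assume that carries over to Acanthamoeba, but it makes the Western a poor reason to start cloning again.

Once I have confirmed normal broth growth, I will run all three strains on one plate. I need comparable starting loads, with free bacteria washed away and kept from growing, since they would also fluoresce. Then I will compare fold changes over independent infections. Wild type has to outgrow the deletion in this host, or there is no defect to rescue.

My write-up will say "EsxA not detected in broth" and give the growth result separately. If the clone lags, low expression stays on my list while I recheck the construct and examine the envelope lipid PDIM by thin-layer chromatography. If it consistently pulls ahead of the deletion and lands near wild type, it becomes our growth control for this isolate.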